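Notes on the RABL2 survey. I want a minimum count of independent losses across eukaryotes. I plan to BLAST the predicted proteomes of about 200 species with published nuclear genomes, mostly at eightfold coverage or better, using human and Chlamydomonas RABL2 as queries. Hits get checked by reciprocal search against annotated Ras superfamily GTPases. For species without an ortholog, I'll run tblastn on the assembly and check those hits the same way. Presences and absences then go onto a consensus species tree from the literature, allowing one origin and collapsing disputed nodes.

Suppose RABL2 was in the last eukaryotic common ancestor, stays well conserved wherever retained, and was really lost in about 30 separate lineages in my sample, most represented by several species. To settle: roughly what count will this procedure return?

Allowing one origin and no regain is Dollo parsimony. It assigns one loss to each largest clade in which every sampled species lacks the gene. The count therefore depends on whether the absences are real and whether species retaining RABL2 separate the lineages that lost it.

Detection should be reliable here. A well-conserved GTPase will be found readily with human and Chlamydomonas queries, and reciprocal searches will distinguish it from other Rab and Ran relatives. Genes that annotation missed should be recovered by tblastn.

The remaining worry is a gene lying in an assembly gap, which could add a false loss within a clade that otherwise retains it. At eightfold coverage, random sampling leaves well under 1% of bases unread. Real assemblies do worse, but nearly all the recognizable coding sequence would have to be missing. If roughly 100 species retain RABL2 and 1–2% of those assemblies lack it, that adds only one or two losses. These would usually appear as isolated single-species absences, whereas most real losses here are supported by several genomes that are very unlikely to share a gap.

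The tree pushes slightly the other way. Independent losses in sister lineages merge into one, and absent lineages meeting at a collapsed node can also be counted as one when the node is resolved to minimize losses. That is appropriate for a minimum, and it would reduce the count greatly only if many of the 30 lineages were each other's closest relatives, which nothing here suggests.

The procedure should return about 30 losses, plausibly a few fewer. I can report the result as a minimum number of independent losses, indicating which rest on several species and which on a single genome.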